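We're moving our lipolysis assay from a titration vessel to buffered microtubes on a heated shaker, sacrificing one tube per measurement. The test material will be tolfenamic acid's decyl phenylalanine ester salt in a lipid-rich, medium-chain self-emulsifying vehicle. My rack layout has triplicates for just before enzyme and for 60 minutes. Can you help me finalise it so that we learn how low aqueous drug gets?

Reserve another triplicate to stop about 5 minutes after enzyme addition. In lipid-rich, medium-chain lipolysis, this salt enters dense oil and some precipitate within minutes, then is mostly aqueous again by an hour, so your layout could skip the low point.

Timing isn't established for other enzyme levels, so treat 5 minutes as a first try and include 15-minute tubes initially. Inhibit lipase promptly, spin identically and compare dilution-corrected aqueous concentrations. Early values clearly below both ends indicate a trough. Give the lower early time a permanent row in your rack.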